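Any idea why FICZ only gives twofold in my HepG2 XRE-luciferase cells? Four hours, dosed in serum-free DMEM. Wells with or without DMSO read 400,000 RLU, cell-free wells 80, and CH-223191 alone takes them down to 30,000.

The serum-free DMEM is probably activating AhR itself, leaving FICZ little room. CH-223191 removes over 90% of your baseline, and your controls rule out DMSO and reader background. Tryptophan products, including FICZ itself, may be responsible. Keep bottles in foil and dose with the hood light off, but even dark-stored DMEM can be strongly active, and 10% FBS suppresses this only unpredictably.

Rinse gently and dose in warm PBS for the four hours, checking that the cells stay attached. Pure adult human serum also gives a low baseline, but agonists can rank differently in it, so compare within one fluid. Changing the medium 24 hours ahead and spiking in FICZ without refeeding may also help, but check that baseline first.

Next is activation carried over from growth, through serum ligands or overcrowding, since luciferase made earlier can persist into a four-hour assay. Try another serum lot or charcoal-stripped serum overnight, with cells about 70 to 80% confluent. Less likely is agonist contamination of a shared reagent, which fresh stocks will fix.

To separate these, compare untouched wells with wells given PBS, current DMEM or new, dark-stored DMEM for four hours, each with vehicle, FICZ or CH-223191. A low PBS baseline that responds to FICZ and barely falls with CH-223191 confirms the medium. A rise only with the current bottle implicates that bottle, and high readings even in PBS point to growth conditions. If everything stays high after changing serum, thaw an earlier passage.

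Run fresh FICZ from 0.01 to 100 nM, and read a tenfold lysate dilution to check that the detector isn't saturating near 800,000. Bringing the baseline near 30,000 would give roughly 25-fold if your present top signal holds.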